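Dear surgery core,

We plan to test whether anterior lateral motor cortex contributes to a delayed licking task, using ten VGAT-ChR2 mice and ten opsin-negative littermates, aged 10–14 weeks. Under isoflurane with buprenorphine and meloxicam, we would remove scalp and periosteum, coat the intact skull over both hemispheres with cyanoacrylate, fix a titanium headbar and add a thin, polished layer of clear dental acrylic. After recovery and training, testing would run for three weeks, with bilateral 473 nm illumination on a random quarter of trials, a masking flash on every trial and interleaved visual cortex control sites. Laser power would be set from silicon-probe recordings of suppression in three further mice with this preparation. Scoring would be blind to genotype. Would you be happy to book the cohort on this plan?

Working from the skull outwards, we should consider what each layer does to the light and the cortex. Removing periosteum exposes bone that could dry and turn cloudy, but cyanoacrylate seals it and helps keep it translucent. Dental acrylic releases heat and contains irritating monomer, yet here it is a thin layer over sealed, intact bone, so cortical injury is unlikely. Isoflurane, buprenorphine and meloxicam could affect activity or appetite around surgery, but should have cleared long before testing.

Bone, glue and acrylic all scatter blue light, so power at the surface tells us little by itself. The plan addresses this by measuring suppression in mice with the same preparation. The cap could lose some clarity over training and three weeks of testing, but sealed, polished caps generally remain usable for months. Light can also produce artefacts on silicon probes, although these are mainly slow shifts or transients at light transitions, distinguishable from sustained loss of spiking.

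The laser can warm tissue and reach the retina as well as open ChR2. Opsin-negative littermates receive the same heat and light, while the masking flash reduces its value as a cue. Visual cortex trials test whether suppressing an unrelated area disturbs performance. Illuminating a random quarter of trials also limits accumulated heat and the opportunity to adapt.

Then we have the opsin itself, which is present in inhibitory neurons throughout the brain. Blue light fades steeply with depth, making direct activation of deep structures unlikely at powers calibrated for cortex. Suppression will spread sideways, by a millimetre or so as a rough estimate, but that suits a question about a cortical region. Rebound firing after illumination could influence licking, though the recordings would reveal it, and the claim is only that this region contributes to the task.

I am fairly confident that the remaining risks are small and adequately covered by the calibration and controls already described. We would be happy to book the cohort as planned.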